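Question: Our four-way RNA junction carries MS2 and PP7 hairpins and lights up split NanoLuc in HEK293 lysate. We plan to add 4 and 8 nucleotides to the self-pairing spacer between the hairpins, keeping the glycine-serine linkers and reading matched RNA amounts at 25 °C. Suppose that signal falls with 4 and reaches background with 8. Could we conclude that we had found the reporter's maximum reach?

Best answer: Your series changes two things at once. Lengthening a helix moves whatever sits on its end outward and also swings it around the axis. Two partners can therefore lose contact while still close together, simply because they face apart.

Your spacer supplies both strands, so 8 nucleotides make about four base pairs. That is only 1.1 nm of extension, but roughly 130 degrees of rotation. You would be stopping near the worst orientation, underestimating the reach and writing off longer tags that work.

So no, darkness there wouldn't establish a limit. In this kind of junction, about 8 added nucleotides behave as a half turn and can abolish signal despite flexible linkers, while about 18 behave as a full turn and bring some back. Helical phase is the probable explanation, though the evidence comes from one scaffold family. Check that the dark tag folds properly, then continue in steps of two to at least 20 added nucleotides. Distance alone predicts that the longer tags stay dark, whereas a rebound would point to orientation.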